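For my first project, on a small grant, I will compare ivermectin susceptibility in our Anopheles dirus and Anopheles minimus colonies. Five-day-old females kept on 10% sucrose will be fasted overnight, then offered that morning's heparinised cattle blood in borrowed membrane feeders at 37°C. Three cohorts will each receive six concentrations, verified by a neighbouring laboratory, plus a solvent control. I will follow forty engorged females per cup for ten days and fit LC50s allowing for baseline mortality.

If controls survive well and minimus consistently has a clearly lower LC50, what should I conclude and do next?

A consistent gap would be good evidence that your minimus colony dies at lower blood concentrations of ivermectin than your dirus colony. General frailty is the obvious alternative, since a small mosquito may tolerate fasting and handling less well, but good control survival and your allowance for baseline mortality largely answer it. Unequal willingness to use the feeders should matter little because you follow only engorged females. Verified concentrations and agreement across three cohorts also make a dilution error or an odd batch of blood unlikely.

Meal size deserves more thought, because the species may swallow different amounts of drug relative to their weight. That could contribute to the gap, as could absorption, metabolism or the sensitivity of the target channel, and this assay cannot separate them. It would only mislead you, though, if you claimed a mechanism. A mosquito biting a treated animal also takes its own natural meal, so concentration in blood is the useful scale for comparing vectors, and measuring meals would not change that result.

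The real limit is how far the finding extends. Each species is represented by one colony with its own history, so I would be confident about the ranking in your insectary and less sure of the ratio in wild populations. Spiked blood also lacks the metabolites a treated host produces, which makes the LC50s only approximate guides to killing after treatment.

Run the study as designed and, if that pattern appears, conclude that the minimus colony is more susceptible to ivermectin in a blood meal, as measured by ten-day mortality. Then write it up with both LC50s, their ratio and confidence intervals. That claim needs no further experiment from this grant.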